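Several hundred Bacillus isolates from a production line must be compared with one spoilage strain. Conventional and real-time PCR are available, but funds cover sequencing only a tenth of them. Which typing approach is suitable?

I would screen with a strain-specific real-time PCR and confirm by genome sequencing. Sequence the spoilage strain first, compare it with close relatives, and choose two distinctive chromosomal targets, well apart and away from prophages and insertion sequences. Validate and set Ct cutoffs against related isolates, then screen everything with a general Bacillus control target. Extract from young cultures, since spores lyse poorly.

Near-identical isolates can lack a marker your reference carries, so keep anything positive for either target, and leave negatives unresolved unless they type as something else.

Spend about two thirds of the sequencing on positives from different sites and dates, and the rest on unresolved negatives of the same species to check for missed variants. PCR finds candidates, while SNP or cgMLST comparison establishes the match.

If you can't find specific targets, or want to see the line's overall diversity, use rep-PCR fingerprinting and sequence representatives. It is cheap but less discriminating and reproducible, so include the spoilage strain in every run.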